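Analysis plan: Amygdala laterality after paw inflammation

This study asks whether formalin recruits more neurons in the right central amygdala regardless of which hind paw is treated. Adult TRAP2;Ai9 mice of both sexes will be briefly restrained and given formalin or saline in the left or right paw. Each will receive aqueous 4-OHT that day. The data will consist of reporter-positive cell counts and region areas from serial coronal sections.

The labeling delay will be fixed first, because no later calculation can identify cells tagged by the injection procedure. Our default is five hours. The conventional hour matches peak Fos, but restraint and puncture also recruit this nucleus and could obscure a side difference. Their contribution can outlast two hours, whereas at five it should be small beside the sustained formalin signal.

Support for this timing is limited, particularly across sexes. A pilot will therefore cross treatment with two-hour and five-hour delays and include a 4-OHT-only baseline. We will adopt the interval at which saline approaches baseline and formalin remains elevated. Total yield will not decide it, and any switch to oil will require retesting.

Densities will be measured by hemisphere and subdivision at matched rostrocaudal levels. After verifying that treatment does not affect primary visual cortex, we will divide each by that animal's visual cortex density. With mice as replicates, we will establish that formalin exceeds saline, then compare right-minus-left differences by treatment and paw. Conclusions will concern the transition to sensitization, as exclusively acute responders may go unlabeled.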